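An enzymologist would naturally assume that the fairest way to rank new RNA-making enzymes is to run them all in the standard buffer. But that mildly alkaline buffer was developed for one enzyme, T7 polymerase. Some newcomers work best in mild acid, so they look feeble and may be discarded.

Chemists comparing light-driven catalysts have similar trouble. They use a solvent rich in DMSO so that greasy iridium catalysts dissolve. A rival catalyst, deazaflavin, reacts with that solvent and breaks down faster, although it performs well in water. In both cases, a condition chosen for one competitor handicaps another.

Exercise

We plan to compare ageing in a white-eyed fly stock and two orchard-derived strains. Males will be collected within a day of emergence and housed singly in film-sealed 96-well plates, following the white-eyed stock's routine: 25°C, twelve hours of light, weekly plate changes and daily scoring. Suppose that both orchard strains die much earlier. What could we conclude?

Solution

The routine comes from one of the contestants. Whenever tolerances differ, an inherited setting mixes each candidate's ability with its fit to that setting. Here the white-eyed stock corresponds to T7 or iridium, and the weekly change to the buffer or solvent. The orchard strains could be labelled fast-ageing when they merely cope badly with week-old wells.

The analogy cannot identify the hazard. In these plates it appears to be condensed water, which causes accidental deaths, rather than drying food. Larger wells do not help and may harm older flies, whereas more frequent changes improve survival in sensitive strains.

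Before concluding anything about ageing, compare weekly changes with changes every 2–3 days for all three strains, alongside ordinary vials, for the full assay duration. Record droplets and any wet or stuck corpses. Distrust a gap that shrinks with frequent changes, and give every group the interval that the most sensitive strain needs.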